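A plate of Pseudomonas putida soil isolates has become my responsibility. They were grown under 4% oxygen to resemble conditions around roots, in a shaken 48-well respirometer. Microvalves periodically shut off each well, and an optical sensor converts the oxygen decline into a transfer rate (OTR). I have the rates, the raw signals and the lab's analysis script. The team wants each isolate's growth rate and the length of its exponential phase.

Normally I'd let the script fit everything between lag and plateau, but that assumes a sharp corner, which is an expectation borrowed from air. At 4% oxygen, these wells will probably curve over for hours. The script would underestimate growth rates and overstate the exponential phases.

Each closed well has a small oxygen reserve. Its level drops during measurement and can also creep down between cycles as the cells respire faster. That lowers the saturation concentration just when more transfer is needed.

My main change will be to select each well's linear stretch of ln(OTR) against time. Its slope gives the growth rate, and its end marks the end of exponential growth.

I'll also calculate fractional loss as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), using the well dimensions, and examine the raw signals. Small losses won't rule out rounding, since oxygen affinity may contribute. This is poorly established in plates, so I'll check that fuller wells slow sooner and plateau lower.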